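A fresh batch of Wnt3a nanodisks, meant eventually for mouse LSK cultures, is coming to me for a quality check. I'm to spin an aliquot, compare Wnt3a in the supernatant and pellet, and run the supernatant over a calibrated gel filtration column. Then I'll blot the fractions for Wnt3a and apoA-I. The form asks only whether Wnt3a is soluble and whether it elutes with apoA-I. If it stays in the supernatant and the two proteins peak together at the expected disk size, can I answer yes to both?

Both entries on the form are physical properties, measured without any cells. That decides which controls I need.

The mention of LSK cultures does bring a problem to mind. Empty phospholipid/apoA-I preparations raise total and absolute LSK counts when mouse progenitors are grown with them for six days. Anyone attributing that kind of growth to Wnt3a needs empty-disk and buffer wells for the full period, and has to judge the cargo against the empty disks. But nothing grows in a centrifuge tube or a column, and I'm making no statement about growth. The carrier's effect on cells can't change where a Wnt3a band appears.

So the ordinary procedure applies. I'll load equivalent portions of supernatant and pellet, collect fractions from the void volume through the disk peak and beyond, and probe each for both proteins. Wnt3a in the supernatant, peaking with apoA-I at disk size and clear of the void, is just what the form asks about. With that pattern, I'll mark the batch as soluble and co-eluting and sign it off.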